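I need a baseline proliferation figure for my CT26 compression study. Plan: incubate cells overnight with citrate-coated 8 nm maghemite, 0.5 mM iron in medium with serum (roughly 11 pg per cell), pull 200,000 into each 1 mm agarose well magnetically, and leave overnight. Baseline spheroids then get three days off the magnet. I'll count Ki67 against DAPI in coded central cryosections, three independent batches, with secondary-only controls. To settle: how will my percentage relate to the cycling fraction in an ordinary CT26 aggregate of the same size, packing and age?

The detail that stands out is the iron. Every cell starts with about 11 pg that an ordinary aggregate lacks, and iron released from particles can cause oxidative stress and slow division. To move the baseline, though, it would have to push a sizeable share of cells out of cycle several days after loading.

That is unlikely here. The load amounts to roughly 3 femtolitres of oxide, a few tenths of a percent of cell volume at most. Maghemite is already oxidised, stays in endosomes and lysosomes, and dissolves gradually, so ferritin can take up what is released. Overnight labelling at 0.5 mM in serum is a mild exposure, and each division dilutes it. The magnet only gathers the cells, after which they have three days, enough for several cycles, to respond to their surroundings without it.

Those surroundings will set the result. In an aggregate approaching 1 mm across, oxygen and nutrients support active growth mainly in the outer 100 to 200 µm or so. Expect a Ki67-rich rim, declining staining further in, and a largely quiescent centre that may contain dead cells. An unlabelled aggregate of the same size, packing and age will develop the same gradients.

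The percentage should therefore be about the same as in an ordinary aggregate counted the same way, within batch variation, and needs no correction for labelling or magnetic assembly. Use the secondary-only sections to set the threshold, count intact nuclei across the whole section, and report the mean and spread of the three batches. Describe it as the Ki67-positive fraction of a central section, since that plane gives the core more weight than it has in the whole sphere. Recording positivity against depth will also make this baseline easy to compare with the compressed spheroids.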